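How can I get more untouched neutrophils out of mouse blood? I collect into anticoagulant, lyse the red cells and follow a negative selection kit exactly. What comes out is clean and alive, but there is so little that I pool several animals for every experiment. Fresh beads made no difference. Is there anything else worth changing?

The standard advice is to add a slow spin to wash out platelets, but that removes only the free ones. In mice, many neutrophils have platelets bound to their surface, and these probably leave with the beads. Boosting counts with AMD3100 leaves that problem intact and alters which cells you collect.

Try removing platelets in the living donor. Under an approved protocol, inject roughly 2 µg/g of anti-GPIbα intravenously, wait several hours to a day, and confirm by CD41 staining that more than 90% are gone before the terminal bleed. Be gentle, as the mice bleed easily, and beware of shock or thrombosis in human FcγRIIA strains.

Two to three times the yield is plausible, though the evidence is slim. Run isotype-treated donors in parallel and compare neutrophils out divided by neutrophils in. Keep the change if that fraction climbs and purity, viability, CD62L, CD11b and adhesion remain comparable.

Don't bother if hardly any Ly6G-positive cells are CD41-positive to begin with. It is also unsuitable if you need those animals' platelets or their natural platelet-neutrophil complexes.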